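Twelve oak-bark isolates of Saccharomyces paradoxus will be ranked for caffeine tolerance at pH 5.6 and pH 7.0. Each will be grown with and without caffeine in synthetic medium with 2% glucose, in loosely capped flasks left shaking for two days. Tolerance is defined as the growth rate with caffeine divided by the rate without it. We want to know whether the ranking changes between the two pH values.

Supply nitrogen as 2.5 g/L ammonium sulfate together with 2.5 g/L urea in every flask. Ammonium alone would drag both conditions toward strong acidity, while complete replacement with urea raises pH and can itself depress growth. The mixture removes most of the drift, allowing very light buffering. This matters because citrate-phosphate at only about 35 mM can stall yeast for a long time at pH 7, which would confound the comparison.

Prepare the medium with 1.7 g/L nitrogen base lacking ammonium sulfate and amino acids. For pH 5.6, add 11.6 mM Na₂HPO₄ and 4.2 mM citric acid. For pH 7.0, add 16.5 mM and 1.8 mM, respectively. Adjust each finished medium with either component, then filter it instead of autoclaving.

The recipe has not been established for this species. Before ranking, compare each isolate's caffeine-free lag, rate and yield with those in ordinary unbuffered medium, and reduce the buffer if lag increases. Record pH at inoculation, halfway and at the end, and report tolerance against those values, allowing for a decline of several tenths.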